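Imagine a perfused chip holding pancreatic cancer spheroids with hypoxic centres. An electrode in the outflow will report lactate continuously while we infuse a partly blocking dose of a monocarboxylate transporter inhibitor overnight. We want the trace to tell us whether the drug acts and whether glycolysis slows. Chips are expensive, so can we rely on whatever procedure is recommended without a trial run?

You can rely on the reasoning: output alone doesn't measure permeability, so a flat trace cannot prove drug failure. Ordinary glycolytic pancreatic cultures keep releasing lactate almost normally under partial block, possibly because it builds up inside them. You can also rely on intracellular acidification slowing glycolysis.

You cannot assume preserved output under hypoxia. Even in conventional cultures labs obtain different answers, with lasting decreases in some breast cancer lines. That part needs a pilot.

Pair the overnight trace with permeability measurements on accessible cells of the same line, because slow exchange within spheroids would give underestimates. Keeping drug present, equilibrate with 30 mM lactate for five minutes, wash it away in 25 milliseconds, and follow a pH dye. Initial slope times intrinsic buffering capacity gives efflux. Divide by internal proton concentration and by internal lactate, 30 mM × 10^(intracellular pH − loading pH). The calculation carries over, but those cells may not represent the core. Repeat after overnight treatment, and check viability, intracellular pH and pH-matched lactate tolerance before blaming export.

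So run the pilot before committing your remaining chips.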